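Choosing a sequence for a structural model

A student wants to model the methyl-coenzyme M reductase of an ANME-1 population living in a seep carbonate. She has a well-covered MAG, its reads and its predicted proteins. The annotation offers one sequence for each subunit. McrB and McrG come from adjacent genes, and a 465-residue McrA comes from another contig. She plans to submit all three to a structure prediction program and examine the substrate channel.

The alpha subunit is about a hundred residues too short, and its gene lies apart from its partners. In ANME-1, this combination suggests a truncated second copy. The full-length gene, about 1.7 kb, may lie beside mcrBG but be cut off by a contig end and omitted from the annotation. Modeling the only listed McrA could therefore put the wrong protein in the complex.

Before modeling, locate all three genes relative to their contig ends. A short mcrA with DNA on both sides was not clipped by a boundary. Inspect that DNA for flanking XerC/XerD-type tyrosine integrases, which may be accompanied by COG4090 genes. Context identifies the copy better than a tree does, since truncated copies can cluster with their full-length counterparts.

The decisive step is to extract the nucleotides from mcrG to the contig end and compare all six translations with full-length ANME-1 McrA. Very short remnants require nucleotide alignment. The protein file cannot reveal an uncalled fragment.

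Next, align the fragment and the short gene to a complete reference. Coverage of the same positions in different surroundings indicates two loci. If the short gene instead runs off its contig and the pieces are complementary, allowing for assembler overlap, one split gene remains plausible. Test either reading against junction-spanning reads and the assembly graph, and check that both contigs have similar coverage and ANME-1 affiliation.

When both the integrases and the fragment are present, record a probable assembly-interrupted mcrBGA and a separate truncated mcrA. When too little DNA follows mcrG, copy number stays open. Evidence for the arrangement comes only from MAGs, so the student should confirm it with long reads or PCR and sequencing, and model the full operon copy if she recovers it. The short copy's function is unknown, and an incomplete channel in a model built from it would not demonstrate impaired methane oxidation.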